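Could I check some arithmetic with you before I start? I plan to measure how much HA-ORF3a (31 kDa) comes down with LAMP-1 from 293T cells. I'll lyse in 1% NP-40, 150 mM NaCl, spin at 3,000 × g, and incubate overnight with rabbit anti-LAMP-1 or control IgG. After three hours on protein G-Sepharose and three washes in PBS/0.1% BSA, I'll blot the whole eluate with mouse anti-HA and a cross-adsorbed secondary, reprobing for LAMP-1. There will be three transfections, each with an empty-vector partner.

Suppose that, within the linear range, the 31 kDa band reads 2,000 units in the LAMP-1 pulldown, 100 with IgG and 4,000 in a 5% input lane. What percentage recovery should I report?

Your 5% lane puts the total input at 4,000/0.05, or 80,000 units. Subtracting the IgG background leaves 1,900 units in the eluate, and since you load all of it, no further scaling is needed.

The blot responds to anything that binds your detection antibodies near 31 kDa, so could the rabbit light chain, at about 25 kDa, be contributing? The cross-adsorbed secondary should largely ignore it, and a similar amount of control IgG would give a similar band. Likewise, ORF3a simply sticking to beads or antibody should give roughly equal lanes, whereas yours differ twentyfold. A cross-reacting band peculiar to the anti-LAMP-1 pulldown would appear in the empty-vector partner, which I expect to be blank.

The gentle spin and detergent-free washes could leave some ORF3a travelling with LAMP-1 in shared membrane remnants, which IgG would not reveal. Overnight exposure to 1% NP-40 should dissolve most such membrane, and any remainder bears on whether binding is direct without altering the amount recovered.

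I would report 1,900/80,000, or about 2.4% of input HA-ORF3a co-precipitated with LAMP-1 after IgG subtraction (2.5% before). Calculate it for each transfection, and give LAMP-1 recovery alongside, since incomplete capture limits how much ORF3a can come down.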